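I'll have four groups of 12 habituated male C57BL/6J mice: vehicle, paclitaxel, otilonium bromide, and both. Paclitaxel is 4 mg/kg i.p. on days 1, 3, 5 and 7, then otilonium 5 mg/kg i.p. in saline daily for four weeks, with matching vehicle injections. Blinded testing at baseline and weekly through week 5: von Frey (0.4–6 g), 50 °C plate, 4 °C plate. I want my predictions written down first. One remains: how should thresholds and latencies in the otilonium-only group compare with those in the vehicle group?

Otilonium is an antispasmodic that relaxes gut smooth muscle, mainly by blocking calcium channels, with additional muscarinic and tachykinin receptor antagonism. It is a quaternary ammonium compound, so it carries a permanent positive charge and crosses the blood–brain barrier poorly.

Could sedation or poor coordination slow paw withdrawal and resemble analgesia? That would require appreciable brain exposure. Intraperitoneal injection bypasses the drug's poor intestinal absorption, but leaves the blood–brain barrier in place, so central impairment is unlikely at 5 mg/kg in otherwise healthy mice. These animals also have no paclitaxel-induced sensitisation for a peripheral action to reverse.

My prediction is that the otilonium-only group will match the vehicle group in von Frey thresholds and in latencies on the 50 °C and 4 °C plates, from baseline through week 5. Both should stay near their starting values, and any modest drift from repeated injections and testing should be shared. Any benefit of otilonium should appear in the combined group, as a return towards vehicle values compared with paclitaxel alone.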